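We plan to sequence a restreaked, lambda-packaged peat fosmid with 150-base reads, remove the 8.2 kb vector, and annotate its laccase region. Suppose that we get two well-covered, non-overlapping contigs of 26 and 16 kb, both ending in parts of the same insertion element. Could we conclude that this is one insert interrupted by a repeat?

Best answer: You are equating one clone with one fragment, which fails when joined units register as one. Gene-delivery particles, for instance, can clump and be sized by light scattering as single giants. The fosmid version is a circle with two inserts and two backbones, hidden by assembly and trimming, which makes unrelated genes look linked.

That construct must fit into a lambda head, however, and the limit is roughly 52 kb. A typical 33 kb of insert leaves room for a second backbone, but your 42 kb does not. You would have about 50 kb with one backbone and over 58 kb with two.

So take the ordinary single-insert reading, with the repeat as the likely break, and close and annotate it as usual.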